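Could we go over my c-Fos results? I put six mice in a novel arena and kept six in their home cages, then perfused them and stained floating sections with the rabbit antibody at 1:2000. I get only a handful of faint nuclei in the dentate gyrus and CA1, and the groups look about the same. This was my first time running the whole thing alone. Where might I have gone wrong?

My first suspect is perfusion timing, followed by weak staining. Sparse dentate labeling is normal, but novelty should clearly increase CA1 counts.

1. Check the interval. c-Fos protein peaks about 90 minutes after exploration begins, so perfusing within half an hour gives faint nuclei in both groups. Stagger the mice to keep it constant.

2. The stain may be too weak. Titrate at 1:500, 1:1000 and 1:2000 for 48 hours at 4°C with 0.3% Triton, and confirm the secondary is anti-rabbit. If you use DAB, use fresh peroxide and keep azide out of the HRP steps.

3. Fixation may be masking the epitope. Limit post-fixation to overnight in 4% PFA. If yours ran for days, try citrate retrieval at pH 6 and 80°C for 30 minutes.

To tell these apart, look at piriform cortex and paraventricular thalamus, which usually have some c-Fos even in controls. Strong nuclei there point to timing or the stimulus, while faintness everywhere points to histology. Then restain spare sections beside a labmate's known positive tissue. If that fails too, replace the antibody.

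Do this before using more mice, since your sections may be salvageable. If you repeat, handle the animals for several days first and allow 10 to 15 minutes of exploration.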